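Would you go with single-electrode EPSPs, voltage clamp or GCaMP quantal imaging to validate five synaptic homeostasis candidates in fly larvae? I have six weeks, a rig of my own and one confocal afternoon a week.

I'd use single-electrode EPSPs with philanthotoxin. It's the standard assay, runs on your own rig, and is fast enough for five candidates in six weeks.

Record from muscle 6 in A2 or A3, in HL3 with about 0.4 mM calcium and 10 mM magnesium. Incubate unstretched, semi-intact preparations in 20 µM philanthotoxin-433 for ten minutes, then finish dissecting and wash. Stretching beforehand can prevent compensation. Accept cells resting below -60 mV with input resistance above 5 MΩ, and collect about 100 minis and 20 to 30 EPSPs each.

Aim for 10 to 12 cells from at least five larvae per genotype and treatment, or roughly 140 including wild type, with controls interleaved. Compare each genotype with its own untreated baseline. A hit has smaller minis without the rise in quantal content.

Set crosses now, get wild type compensating in week one, screen through week four, and keep two weeks for confirming hits with a second allele and at 1.5 mM calcium, since even a complete block in low calcium can vanish at physiological levels. If a hit recovers, incubate with toxin at 0.4 mM, switch to 1.5 mM and record immediately. Full compensation argues that induction is intact and expression has become calcium sensitive.

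Voltage clamp is better for that follow-up, since it avoids nonlinear summation at 1 to 1.5 mM calcium and lets you estimate the releasable pool. Quantal imaging pays off for questions about individual active zones, but six afternoons is too little. Spend them checking Brp and glutamate receptor staining in your hits.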